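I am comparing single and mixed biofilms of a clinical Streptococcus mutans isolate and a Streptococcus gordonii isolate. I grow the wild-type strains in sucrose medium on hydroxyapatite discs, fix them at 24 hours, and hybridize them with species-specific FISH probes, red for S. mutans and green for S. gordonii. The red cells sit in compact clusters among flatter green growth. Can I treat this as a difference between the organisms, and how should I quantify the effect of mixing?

Yes, you can read it as a difference between these two isolates under your conditions.

Color assignment becomes a biological concern when cells carry fluorescent protein constructs while building a biofilm. A construct can alter aggregation in one isolate and leave another alone, which is why such experiments call for trying both reporters in each. Your cells grew as wild types and received their colors after fixation. The probes cannot have influenced how they grew, so keep your assignment and proceed with the ordinary analysis.

1. Grow each organism alone and in a 1:1 mixture, holding total inoculum, medium and harvest time constant. Run at least three independent experiments.

2. Fix, permeabilize and hybridize every disc identically. Apply both probes to the single-species discs too, as the routine check on specificity and bleed-through.

3. Acquire stacks at five or more positions per disc, chosen without hunting for attractive clusters. Cover the full depth, avoid saturation, and keep each channel's settings constant between samples.

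4. Segment each channel with a consistent rule. Calculate surface coverage, cluster size, height and volume per area for each organism. Volume per area is the number of positive voxels multiplied by voxel volume and divided by field area.

5. In the mixtures, measure overlap between the organisms in three dimensions. Look at side views, because one population lying above another can appear intermingled in a projection.

6. Average the positions within each experiment, and use experiments as your replicates. Compare each organism in the mixture with itself alone, remembering that it started with half as many cells in the mixture.

Report the dimensions as those of fixed, hybridized biofilms, since processing can shrink them. A reproducible change between single and mixed discs can then be described as an effect of growing together under this design.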